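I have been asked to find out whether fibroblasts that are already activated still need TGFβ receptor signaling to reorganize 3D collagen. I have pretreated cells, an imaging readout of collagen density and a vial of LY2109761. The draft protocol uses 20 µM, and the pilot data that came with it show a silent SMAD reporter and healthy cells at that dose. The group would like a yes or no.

Neither pilot check tells me what the drug does to collagen. LY2109761 can suppress remodeling near 2 µM yet induce it at 20 µM through MEK–ERK, even without TGFβ, while SMAD stays off and cells stay alive. I could wrongly call the receptor dispensable.

So I need to titrate against remodeling itself. After confirming that TGFβ raises my signal, I will test 0.25, 0.74, 2.2, 6.7 and 20 µM, added 90 minutes before TGFβ, with DMSO matched at 0.2% or less. Each dose also gets wells without TGFβ, where any rise above vehicle implicates the drug.

Inhibition is (T − D)/(T − C), with T for TGFβ, D for TGFβ plus drug and C for vehicle. I will look for a U shape before fitting, then take the lowest nontoxic dose that suppresses remodeling and SMAD without raising phospho-ERK over total ERK. These doses rest on one dermal fibroblast system, so my own curve decides.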